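Driving a step beyond its optimum gives less of what you want. In subtractive hybridization, which isolates sequences enriched in one sample, prolonging the first annealing exhausts the single strands that must pair later. Enrichment improves, but there may be nothing to amplify.

Similarly, lysine hydrochloride, used to stop glutaraldehyde cross-linking, forms its coloured product fastest at an intermediate dose. A large excess is slower, probably because of the accompanying salt, although the final colour conceals this.

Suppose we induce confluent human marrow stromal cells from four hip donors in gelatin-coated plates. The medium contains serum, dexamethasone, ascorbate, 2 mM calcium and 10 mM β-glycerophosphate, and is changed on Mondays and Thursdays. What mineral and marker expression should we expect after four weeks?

Here too an input is set high, where unwanted processes can take over. Phosphate stands in for annealing time or lysine, and a strong stain, like the final colour, can conceal the cost. Expect possible precipitate passing for bone. Release also varies with donor, culture age and feeding, shifting markers. Experience differs among labs, so check:

1. Replace β-glycerophosphate with 3 mM sodium phosphate, pH 7.4, keeping some original wells for comparison.
2. Assay spent medium for steady phosphate.
3. Extract Tris-washed layers in 1 M hydrochloric acid and measure calcium and phosphate colorimetrically.
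4. Treat molar ratios well below 1.63 as probable precipitation, whatever infrared spectra show.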